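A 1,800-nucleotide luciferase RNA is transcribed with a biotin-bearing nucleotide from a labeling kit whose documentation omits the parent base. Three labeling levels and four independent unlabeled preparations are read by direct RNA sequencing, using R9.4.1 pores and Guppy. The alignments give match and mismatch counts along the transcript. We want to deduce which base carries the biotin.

Write the error rate at position i as e(i) = mismatches / (matches + mismatches). It consists of a background b(i) and a change d(i) caused by labeling.

The pore senses about five nucleotides together, so d(i) can reflect a modified neighbor. U calls are the most fragile, and a nearby label plausibly tips them into error. That mechanism is untested, but biotinylated C can raise pooled mismatches most at U.

Pooling by reference base gives mean b plus mean d, weighted by coverage. Subtracting the pooled background leaves mean d, which can still favor U. Yet a mean cannot separate many moderate changes from fewer large ones, so we must retain individual positions.

Estimate b(i) from the four controls, using their scatter to set minimum coverage and a noise threshold. Rank d(i) = e(i) − b(i), then count bases in each extreme 5%, about 90 sites apiece. A base overrepresented at the top, relative to the bottom and the entire RNA, is the likely parent. Real enrichment should persist at other cutoffs and disappear when one control is subtracted from another.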